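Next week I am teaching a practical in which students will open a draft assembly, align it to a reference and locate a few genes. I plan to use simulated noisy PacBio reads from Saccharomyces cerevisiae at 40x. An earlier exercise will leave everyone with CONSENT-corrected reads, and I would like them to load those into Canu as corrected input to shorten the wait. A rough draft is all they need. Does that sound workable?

Yes, go ahead. Using CONSENT in place of Canu's correction does serious damage with simulated C. elegans or real Arabidopsis reads, where NGA50 drops by more than an order of magnitude and Canu should be started from raw data. Your class will be making a draft from simulated yeast reads. There the penalty is only around ten percent of NGA50, which will not get in the way of aligning contigs or finding genes.

Have the students take their file from the earlier exercise and run `canu -p yeast -d draft genomeSize=12m -corrected -pacbio consent.fasta`. On older installations, the input option is `-pacbio-corrected`. Time the command once on a classroom machine so that you know how early in the session to launch it.

When it finishes, ask them to compare the overall length, and the length held in contigs over 50 kb, with the expected 12 Mb, as they should for any assembly. Then have them align that draft to the reference and start looking for their genes.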